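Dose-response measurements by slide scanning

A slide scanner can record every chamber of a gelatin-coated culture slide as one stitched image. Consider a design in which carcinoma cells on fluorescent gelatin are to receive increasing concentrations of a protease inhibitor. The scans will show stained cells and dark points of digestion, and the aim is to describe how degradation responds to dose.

Two curves are needed: underlying spots per degrading cell, and outside spots divided by cell-free area (scanned area minus cell area). Seed equally and sparsely, and leave one chamber without cells to estimate false spots.

In one mouse melanoma line, outside spots can change far more than underlying ones, which a single curve would conceal. Carcinoma cells need their own check. Outside spots may be footprints or reflect vesicle-borne protease, so tracking on the same gelatin and testing conditioned medium must precede any secretion claim. Publish both curves if outside density exceeds the empty chamber's.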